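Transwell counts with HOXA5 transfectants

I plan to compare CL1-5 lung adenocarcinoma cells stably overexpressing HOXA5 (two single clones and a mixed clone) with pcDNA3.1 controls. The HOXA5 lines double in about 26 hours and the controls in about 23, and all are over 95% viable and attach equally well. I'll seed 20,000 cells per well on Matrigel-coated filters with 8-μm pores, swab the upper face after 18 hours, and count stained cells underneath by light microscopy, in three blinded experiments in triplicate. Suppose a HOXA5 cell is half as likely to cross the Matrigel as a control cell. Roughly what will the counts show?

The final count depends on how many seeded cells attach, what fraction cross, how much they divide, and how many remain underneath to be stained. Each well starts with 20,000 cells, and matching viability and attachment mean that essentially equal numbers begin on the Matrigel. Crossing then introduces the assumed factor of 0.5.

Division could exaggerate that difference, because the controls multiply faster on either side of the filter. Over 18 hours, controls would increase by 2^(18/23), or about 1.72-fold, and HOXA5 cells by 2^(18/26), or about 1.62-fold. The ratio is 0.94, so growth alone would lower the HOXA5 count by about 6%. That is probably generous, since freshly trypsinised cells take time to resume cycling. To produce a twofold difference by itself, growth would require the HOXA5 cells to nearly stop dividing while the controls doubled, which the measured times rule out.

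Cells can also be lost between crossing and counting. Those still in the gel or on the upper face are swabbed away, as intended. Some that cross may fall into the lower well or wash off during staining, but this changes the ratio only if the lines are lost in different proportions. With adherent cells, equal attachment and just 18 hours, a difference large enough to matter is unlikely. The cells remaining are counted individually, so differences in size or stain uptake have little influence.

The HOXA5 filters should therefore show roughly half as many cells as the controls, with a calculated ratio of about 0.5 × 0.94, or 0.47. For example, 200 control cells per field would correspond to roughly 95 to 100 HOXA5 cells. Both single clones and the mixed clone should show this reduction, with some scatter, and it would almost entirely reflect reduced crossing of the Matrigel.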